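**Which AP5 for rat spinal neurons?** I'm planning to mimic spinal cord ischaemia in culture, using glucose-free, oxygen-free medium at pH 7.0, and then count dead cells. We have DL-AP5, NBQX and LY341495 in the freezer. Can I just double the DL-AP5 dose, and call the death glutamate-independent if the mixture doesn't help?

**Best answer:** No to both. In transfected cells at your pH, DL-AP5's L-isomer directly boosts currents through the acid-sensing channel ASIC1a. So does glutamate, by a route your antagonists leave open. Even made with D-AP5, that mixture aggravates ASIC1a-dependent death in deprived mouse cortical cultures at pH 7.0. Treat both problems as possible in your spinal injury assay.

Buy pure D-AP5, start at 50 µM, and bring the finished media within 0.02 pH units of each other. Then run four groups: vehicle, blockers, the ASIC1a inhibitor PcTX-1 (100 ng/ml), and blockers plus PcTX-1.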